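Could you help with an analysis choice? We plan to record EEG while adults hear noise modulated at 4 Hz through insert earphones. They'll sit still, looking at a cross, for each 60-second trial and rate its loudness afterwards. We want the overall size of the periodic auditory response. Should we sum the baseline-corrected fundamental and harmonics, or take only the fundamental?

Before adding peaks together, I ask whether another process could be feeding them, because its share would be mistaken for yours. Your ratings bring one such case to mind. When people continuously track a very slow sound, around 0.1 Hz, the task can enlarge the harmonics with little effect on the fundamental. There I'd remove transients and trust harmonics only if they survived without rating.

But that needs task activity that repeats in step with the stimulus. Your sound cycles four times a second, and your listeners don't move or answer until it ends. These are ordinary conditions for frequency tagging, and dropping harmonics would discard real auditory signal.

Go ahead and sum. Transform whole cycles from the listening period, subtract the neighbouring-bin baseline at each peak, and add the amplitudes.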